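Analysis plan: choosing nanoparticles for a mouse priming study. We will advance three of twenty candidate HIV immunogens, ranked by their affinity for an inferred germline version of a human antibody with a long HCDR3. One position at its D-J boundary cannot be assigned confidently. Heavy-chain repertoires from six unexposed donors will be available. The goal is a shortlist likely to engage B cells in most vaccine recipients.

The ranking depends on that position, where people's commonest residue may be neither mature nor D-encoded. This is known for PG9-like antibodies, so we will check ours. We will search same-length HCDR3s with the reverted D-to-end pattern, leaving that position open and counting clonotypes once per donor. The screening antibody will carry the residue that leads across donors, a workable choice not demonstrated to improve immunogens. Because binding this construct does not guarantee binding real precursors, only candidates that also bind diverse natural ones will advance.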